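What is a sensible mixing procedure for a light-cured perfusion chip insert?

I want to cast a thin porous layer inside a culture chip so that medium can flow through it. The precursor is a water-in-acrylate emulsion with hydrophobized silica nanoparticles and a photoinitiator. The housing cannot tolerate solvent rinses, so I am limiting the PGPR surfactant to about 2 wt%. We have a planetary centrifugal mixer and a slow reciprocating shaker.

Disperse the silica in the resin without PGPR, and shake in two of three water portions. Then add the PGPR, diluted in an equal mass of monomer, and shake in the third. Use the shaker, since centrifugal mixing may not emulsify particle formulations. Surfactant added at the beginning can destabilize the emulsion, while a small dose added at the end can leave sealed pores that block flow. Reports are mixed and photocuring may behave differently, so try all three timings at one dose and check for pore windows by electron microscopy.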